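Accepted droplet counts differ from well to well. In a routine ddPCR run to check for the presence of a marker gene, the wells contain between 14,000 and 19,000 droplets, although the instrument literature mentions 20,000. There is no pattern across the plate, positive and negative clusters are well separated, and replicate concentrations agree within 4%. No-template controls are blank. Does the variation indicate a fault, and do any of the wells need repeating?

No, this is normal variation, and none of the wells needs repeating. The figure of 20,000 is nominal. Some droplets are always lost during transfer or rejected by the reader's quality checks, so 14,000 to 19,000 is a good yield and comfortably above the usual minimum of 10,000.

Concentration is calculated from the fraction of droplets that are positive, so a lower total does not bias it and only slightly reduces precision and sensitivity. Your separated clusters, blank controls and replicates within 4% all indicate a sound run, and you can report the results as they stand.

In future runs, repeat a well if it falls below 10,000 droplets, has poorly resolved clusters or clearly disagrees with its replicates. If counts start to drop, check the transfer step first, since slow, steady pipetting preserves the most droplets.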